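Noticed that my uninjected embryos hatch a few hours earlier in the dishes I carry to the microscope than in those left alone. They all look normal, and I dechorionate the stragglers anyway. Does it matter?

No, it doesn't matter for ordinary work. Zebrafish normally hatch over a broad window, roughly 48 to 72 hours post-fertilisation at 28.5 °C, so a few hours is well within the usual spread. By that stage the hatching enzyme is already softening the chorion, and the sloshing, light and small temperature changes of a trip to the microscope probably make the embryos wriggle and break out sooner.

Hatching is a poor guide to developmental stage, and embryos that come out early are generally no more advanced than siblings still inside. Keep staging by age and morphology, and carry on dechorionating the stragglers. If you want a uniform batch for injection or imaging, dechorionate them all at the same time with fine forceps, ideally a couple of hours beforehand so that they have straightened out. Remove the empty chorions afterwards, since they foul the medium.

The one time it would count is if hatching rate were itself a readout, as in a toxicity assay. In that case, give every dish the same trips and the same time out of the incubator.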